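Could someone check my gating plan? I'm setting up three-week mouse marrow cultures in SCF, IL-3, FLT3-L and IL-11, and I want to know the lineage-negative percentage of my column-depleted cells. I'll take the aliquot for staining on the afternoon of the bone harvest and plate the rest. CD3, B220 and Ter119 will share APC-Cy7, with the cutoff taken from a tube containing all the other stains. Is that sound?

A fluorescence-minus-one gate is the standard first choice, and it suits your sample. It becomes misleading after extended growth in IL-3, when accumulated mast cells can bind antibodies nonspecifically and look dimly lineage-positive. That situation calls for a matched isotype tube, because leaving antibodies out cannot reveal their binding. Your aliquot is fresh marrow, taken before any mast cell outgrowth. Its control needs to capture autofluorescence and spillover, and yours does. Handle both tubes alike, select live singlets, and set the cutoff at the top of the minus-one population as planned.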